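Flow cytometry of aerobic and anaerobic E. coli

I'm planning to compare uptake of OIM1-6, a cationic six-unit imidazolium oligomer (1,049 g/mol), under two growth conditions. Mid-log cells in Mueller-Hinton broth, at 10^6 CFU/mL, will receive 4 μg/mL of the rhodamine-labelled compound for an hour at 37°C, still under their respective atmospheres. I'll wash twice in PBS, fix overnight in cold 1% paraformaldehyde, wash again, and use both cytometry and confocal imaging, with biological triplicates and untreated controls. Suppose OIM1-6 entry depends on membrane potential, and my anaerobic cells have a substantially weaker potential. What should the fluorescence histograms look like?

Rhodamine adds hydrophobicity and can itself favour potential-driven entry, so the label could affect how much gets in. However, both cultures receive the same conjugate, and its charge is dominated by six imidazoliums. Provided free dye has been removed, the tag is unlikely to create or reverse the difference. Rhodamine also needs no oxygen to fluoresce.

The handling deserves more thought. Fixation abolishes the potential, and formaldehyde has little to crosslink on an imidazolium chain, so some compound could escape overnight. Erasing the contrast would require most of it to leave, though, and a hexacation should remain largely bound to nucleic acids and other fixed polyanions. Washing in air may re-energise the anaerobic cells, but by then you are removing the external supply.

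Binding to lipopolysaccharide will add some potential-independent signal in both groups. PBS washes should reduce this, and your confocal images will help show whether the remainder is peripheral or internal.

Given your premise, expect the aerobic histogram to lie clearly to the right, with a higher median fluorescence. The anaerobic histogram should shift left towards the untreated control, probably remaining somewhat above it because of surface binding and residual uptake. The peaks may overlap, and confocal imaging should show brighter interiors in the aerobic cells.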